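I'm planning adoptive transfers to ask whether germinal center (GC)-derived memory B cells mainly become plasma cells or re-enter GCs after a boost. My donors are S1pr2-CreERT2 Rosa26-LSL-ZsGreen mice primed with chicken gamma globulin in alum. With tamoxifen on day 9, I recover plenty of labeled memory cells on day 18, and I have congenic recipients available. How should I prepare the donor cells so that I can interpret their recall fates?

Most people would transfer every ZsGreen⁺ CD38⁺ GL7⁻ B cell. However, around half may have no GC history, because the driver also labels activated cells that differentiate directly into memory. Your recall readout would blend two lineages, and green progeny would not reveal which one they came from.

Direct memory formation continues through the response, so a later pulse gives a similar blend. Sorting switched cells excludes at least half of genuine GC-derived memory, which could itself skew the fates you see. Antigen bait can preferentially capture the GC-independent cells. Separate the donor cells by how much they have divided instead.

1. Breed donors that also carry Vav-tTA and Col1a1-tetO-H2B-mCherry. Keep ZsGreen, since tdTomato overlaps with mCherry.
2. Six days after priming, give 2 mg doxycycline intraperitoneally. Supply 1 g/L with 5% sucrose in the drinking water for six days. With synthesis blocked, mCherry halves at each division.
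3. Gavage tamoxifen on day 9 and harvest between days 12 and 19. For later memory, move all these dates together.
4. Stain with B220-BV605, CD38-Pacific Blue, GL7-eFluor 660, CD95-PE-Cy7, IgD-BV786, and IgM-PerCP-eFluor 710. Assign viability dye, CD4, CD8, NK1.1, and F4/80 to a near-infrared dump channel.
5. Select live, dump-negative singlets that are B220⁺ CD38⁺ GL7⁻ ZsGreen⁺, with no isotype or bait restriction.
6. Draw each donor's mCherry cutoff between its follicular cells and its CD38⁻ GL7⁺ CD95⁺ GC cells. Low signal means four or more divisions.
7. Transfer low cells as your test population, and give separate recipients equal numbers of high cells.

Experience varies among labs, so validate before transferring. Nearly all GC cells should be low, high memory should be almost entirely unswitched, and low memory should have more mutations, CD80, and PD-L2. Even then, call it predominantly GC-derived, since extrafollicular proliferation also dilutes mCherry.

If you cannot make the cross, transfer labeled IgM⁻ IgD⁻ memory and confine your conclusions to switched cells.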